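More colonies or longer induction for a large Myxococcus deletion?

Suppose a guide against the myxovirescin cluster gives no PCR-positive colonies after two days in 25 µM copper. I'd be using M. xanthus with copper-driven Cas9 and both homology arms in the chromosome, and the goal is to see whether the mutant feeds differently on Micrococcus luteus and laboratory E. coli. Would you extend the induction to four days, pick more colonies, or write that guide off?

Accepted answer: I'd go much shorter and much stronger. At this cluster, a single generation in high copper recovers deletions with some guides that produce none during long, mild induction. Just two guides and a small number of mutants stand behind that, so yours may not respond, but your negative screen wouldn't rule it out.

Raise a fresh culture with no added copper. Bring it to 200 µM for roughly 4 hours, then spread it on plates without copper. That dose looks wrong, given that cells under continuous induction barely grow at 35–45 µM. The benefit probably comes from making more Cas9 while keeping the period of damage short. How many cells you'll lose is unsettled, so plate several dilutions with spares.

Do pick more colonies from this culture. Expect only 1–2% to carry the deletion if the guide responds, and test around 300 by PCR.

With too few survivors, repeat using less time or copper. With a confirmed mutant, begin your feeding comparison. With hundreds of colonies screened and no deletion, replace the guide.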